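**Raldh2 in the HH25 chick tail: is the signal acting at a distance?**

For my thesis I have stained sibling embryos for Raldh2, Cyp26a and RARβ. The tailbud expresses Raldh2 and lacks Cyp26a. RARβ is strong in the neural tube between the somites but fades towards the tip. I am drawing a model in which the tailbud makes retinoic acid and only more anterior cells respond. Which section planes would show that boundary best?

**Best answer:** That boundary shows where RARβ stops being a good reporter. At this stage the tailbud does respond to retinoic acid, and you can see it by probing for Crabp2. Strong RARβ further forward says nothing about its sensitivity at the tip. Different receptor combinations may read its DR5 element and the DR1/DR2 elements of Crabp2, but that remains a hypothesis.

Hybridise more siblings with antisense Crabp2, making sure your clone isn't Crabp1. Cut medial sagittal, lateral sagittal and transverse sections. By HH24, expect staining in mesoderm progenitors and the neural part of the chordoneural hinge. The distal notochord is spared, with a few cells turning positive by HH26.

This pattern rests on small, qualitative samples, so verify it before redrawing your model. Give HH19-22 tailbud explants 24 hours in 5 µM RAR and RXR antagonists or 1-10 µM disulfiram, and develop them beside matched vehicle controls. With antagonists, expect weaker Crabp2 in roughly three quarters. All-trans retinoic acid at 100 nM should strengthen it, but only the loss shows that the normal stain depends on signalling.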